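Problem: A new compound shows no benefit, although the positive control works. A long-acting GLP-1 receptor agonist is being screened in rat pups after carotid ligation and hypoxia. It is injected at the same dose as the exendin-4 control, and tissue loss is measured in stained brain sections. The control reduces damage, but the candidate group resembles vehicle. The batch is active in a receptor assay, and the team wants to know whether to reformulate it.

Possible cause: The candidate may be lowering blood glucose enough to offset its protection. Equal doses need not have equal side effects. Semaglutide, for example, can cause rapid, prolonged hypoglycaemia and deaths in injured mouse pups at a dose tolerated with exendin-4. Masking is unproven even there, so test for it directly before reformulating.

Check: Measure glucose in injured pups on candidate, control and vehicle, before treatment and 30 minutes, 2 hours and 24 hours afterwards. Tolerability in adults or healthy pups is insufficient. Compare deaths, and examine survivors separately if deaths were scored as maximal injury.

Remedy: If readings drop, give oral glucose, initially 2 mg/g, and confirm recovery. Titrate downwards using single injections. Compare vehicle, the original dose and a reduced dose, each supplemented and unsupplemented, judging every arm against its matching vehicle. Keep a dose that protects with normal glucose and no excess mortality. Check temperatures in the nest so that cooling is not mistaken for direct protection.

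If readings are normal, investigate brain exposure, timing and statistical power.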